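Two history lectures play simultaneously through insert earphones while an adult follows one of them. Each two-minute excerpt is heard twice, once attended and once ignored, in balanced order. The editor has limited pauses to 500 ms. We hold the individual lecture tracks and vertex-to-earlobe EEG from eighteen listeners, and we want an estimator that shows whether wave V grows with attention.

Let x be one lecturer's modeled auditory nerve rate, summed across characteristic frequencies. The EEG is y = h∗x + c + n, where h is the brainstem response, c is cortical activity evoked by pauses, and n is everything else.

Deconvolution gives h + IFFT[conj(X)·C / |X|²] plus noise, with capitals denoting spectra. Because c is locked to gaps in x, the second term survives averaging. It forms a slow shift that starts before zero lag and runs beneath wave V. Since c depends on attention, identical brainstem responses can look different.

To suppress it, filter causally at 30–2000 Hz, then multiply y by a mask that is zero during either lecturer's silences over 490 ms and one elsewhere. Using that masked spectrum Y for both lecturers, compute across each condition's trials:

TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]

Here b is inverse EEG variance, normalized to sum to one. Shift the result later by the model's latency.

The estimate also depends on the passage, which is why identical excerpts must fill both roles. Evidence on masking is limited, so confirm matching negative-lag baselines before comparing the 4–9 ms maxima.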